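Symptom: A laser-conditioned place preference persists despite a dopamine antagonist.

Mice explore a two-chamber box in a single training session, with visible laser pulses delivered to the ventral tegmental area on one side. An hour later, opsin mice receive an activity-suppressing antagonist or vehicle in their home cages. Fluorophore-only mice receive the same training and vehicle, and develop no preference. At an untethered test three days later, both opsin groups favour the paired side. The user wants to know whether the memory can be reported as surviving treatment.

Diagnosis: The injection came an hour after the last laser pulse. Every mouse therefore experienced the light while drug-free, and the final test involved no stimulation. The antagonist had no opportunity to change how the animals reacted during light delivery, so the fluorophore group is a valid control for that experience.

Persistence is harder to interpret when the laser runs while a drug is acting. Opsin-free animals may then respond to light that they would otherwise ignore, making a blocked effect look resistant. Such experiments need controls given the same drug and light. This schedule has no such overlap.

Action: Proceed with the standard analysis. Score each mouse as time on the paired side minus time on the unpaired side. Confirm conditioning by comparing the two vehicle groups, then compare antagonist with vehicle among the opsin mice, giving confidence intervals. If the treated mice retain a reliable preference, report that the memory survived this dose given at this delay. Keep the claim to that time window, since the receptors were unblocked during learning.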